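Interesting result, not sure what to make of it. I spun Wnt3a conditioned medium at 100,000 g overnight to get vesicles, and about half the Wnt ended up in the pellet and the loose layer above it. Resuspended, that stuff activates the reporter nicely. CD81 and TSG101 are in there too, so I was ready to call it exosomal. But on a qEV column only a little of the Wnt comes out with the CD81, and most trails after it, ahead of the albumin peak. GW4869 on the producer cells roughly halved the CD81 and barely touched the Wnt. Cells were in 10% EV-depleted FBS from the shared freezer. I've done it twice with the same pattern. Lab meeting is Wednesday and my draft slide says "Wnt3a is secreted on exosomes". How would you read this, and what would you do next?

Most of your Wnt is probably in soluble Wnt3a oligomers or on serum lipoproteins, especially HDL, which survives EV depletion. Both can be active, partly sediment overnight and elute between vesicles and albumin. The GW4869 result also argues against exosomes being the main carrier. Afamin complexes are the next candidate.

Check whether that FBS was heat-inactivated. Oligomers form anyway, but heating reduces the afamin complex and can leave them dominant. If so, compare heated and unheated serum from one lot.

Blot your existing qEV fractions for ApoA-I, ApoB and afamin, using antibodies that recognize the bovine proteins, and test which fractions activate the reporter. Then immunodeplete ApoA-I and see whether the Wnt goes with it. If that is ambiguous, use KBr flotation at 1.21 g/mL, where lipoproteins float and oligomers and afamin complexes sink, tracking CD81 alongside. Lipoprotein-deficient serum with HDL added back would test dependence.

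For Wednesday, I'd write "Active Wnt3a sediments with EVs, but most separates from CD81 by size." A small exosomal pool remains possible.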